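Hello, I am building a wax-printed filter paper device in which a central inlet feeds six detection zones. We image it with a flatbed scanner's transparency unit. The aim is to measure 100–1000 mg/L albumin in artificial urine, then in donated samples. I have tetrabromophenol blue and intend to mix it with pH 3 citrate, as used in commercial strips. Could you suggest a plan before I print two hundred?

Settle the pH before printing the batch. Your zones still hold dye dried on cellulose, where the strip recipe's yellow blank can come with a two- to threefold loss of slope.

First, load zones with 250 mM citrate at pH 3, 4 or 5, expecting pH 4 to do best in saline. Dry the buffer and 5–10 mM dye separately for better sensitivity. Run triplicate curves on the same day and scan at 15 minutes. Rank them by red-channel slope, linear range and detection limit (3.3 × intercept standard deviation / absolute slope), tolerating some background colour.

Second, repeat in artificial urine, whose own buffering can overpower that citrate and inflate readings. If it does, try 500 mM at pH 4, with pH 3 as the fallback. Add only as much buffer as the sample requires, because excess reduces sensitivity. Recheck the pH if you change the strength much.

Finally, confirm recovery in spiked donor urine. Support for these numbers is narrow, and flow may redistribute reagents, so do every comparison on the complete device.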